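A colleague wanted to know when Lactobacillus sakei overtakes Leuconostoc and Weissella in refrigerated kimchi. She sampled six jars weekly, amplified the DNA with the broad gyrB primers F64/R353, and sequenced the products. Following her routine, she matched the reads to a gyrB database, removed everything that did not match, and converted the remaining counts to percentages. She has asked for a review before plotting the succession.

The removal step could make the takeover appear too early. These primers also copy parE, a paralogue of gyrB. It accounts for about 60–90% of reads from Leuconostocaceae but only about 30% from L. sakei. Her filter would therefore shrink the former 2.5- to 10-fold and the latter just 1.4-fold.

She should return to the unfiltered reads and classify them against both genes at once. The references should come from multiple genomes per species, cut to the amplified region, with thresholds based on variation within and between species. For each species, she should add its gyrB and parE counts and divide by the sample's total for both genes. No division by two is needed, because the second gene does not double a species' apparent abundance.

Those expected losses are calculated from read shares, and the supporting evidence in foods is limited. She should measure parE / (gyrB + parE) for each of her own species, run a mock community, and compare several jars with genus-level 16S profiles. Leuconostoc may remain underrepresented, so the crossover date will be approximate.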